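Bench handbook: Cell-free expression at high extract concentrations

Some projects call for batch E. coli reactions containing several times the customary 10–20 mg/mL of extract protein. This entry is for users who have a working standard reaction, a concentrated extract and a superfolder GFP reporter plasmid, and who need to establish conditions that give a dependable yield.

Raise NTPs along with extract. Keeping the standard premix can lose most of the yield, and magnesium alone is unlikely to restore it.

1. Calculate final extract protein, excluding RNA, so that preparations are comparable.
2. Keep NTPs outside the premix so they can vary. Here 1× means 1 mM each ATP and GTP, plus 0.67 mM each CTP and UTP.
3. Begin with 2× NTP, about 14 mM added magnesium, 80 mM creatine phosphate and 0.4 mg/mL creatine kinase.
4. Compare 1×, 2× and 3× at target and standard extract concentrations, because doses that rescue concentrated reactions can inhibit dilute ones. Continue toward 6× if yield keeps rising.
5. Readjust magnesium, including carryover, since each 1× contributes about 3.3 mM of magnesium-binding nucleotide.
6. Quantify fluorescent bands from unboiled SDS-PAGE samples against purified standards on the same gel, because extract autofluoresces.
7. Confirm on separate days, as supporting evidence is narrow, especially for T7 transcription. Retitrate for each energy source, because optima differ.

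Expect yields to approach those of the standard reaction.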